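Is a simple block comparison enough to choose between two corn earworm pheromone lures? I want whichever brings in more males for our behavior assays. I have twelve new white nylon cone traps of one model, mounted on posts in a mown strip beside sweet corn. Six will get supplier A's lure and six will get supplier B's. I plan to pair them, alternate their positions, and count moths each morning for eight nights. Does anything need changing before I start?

A pheromone trap's catch appears to depend on how brightly it stands out from foliage as well as on its scent. That causes trouble when gray wire or green traps depress the catch, or when treatments sit in traps of unequal brightness. In those cases, white cheesecloth over the wire or a brighter model can help. Your traps are all new, white, identical and in the open, so neither lure has a visibility handicap. Go ahead with your plan.

1. Form six pairs along similar stretches of the field. Use consistent spacing, with traps a few tens of meters apart to limit interference, and randomly assign the starting positions in each pair.
2. Open all the lures on the same day, changing gloves between products. Hang each at the center of its trap's entrance, with all entrances at one height. About 1 to 1.5 meters is usual.
3. Empty the traps at the same time every morning. Record the corn earworm males in each, including how many are alive and usable.
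4. Swap the two traps in each pair daily, keeping each lure with its own trap so residues do not mix. Over eight nights, each will spend four nights on each post.
5. For each pair and night, calculate A's share as A / (A + B), where the letters stand for the two catches. An empty pair provides no share for that night.
6. Average the shares within each pair. Take the mean of those six values and calculate an approximate 95% confidence interval as the mean plus or minus 2.57 standard errors. Compare it with one half, and inspect the raw totals so that sparse nights do not mislead you.

If one lure clearly supplies more usable males, buy it. If the interval includes one half, the comparison has not separated them, and you can either add pairs or choose on price.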